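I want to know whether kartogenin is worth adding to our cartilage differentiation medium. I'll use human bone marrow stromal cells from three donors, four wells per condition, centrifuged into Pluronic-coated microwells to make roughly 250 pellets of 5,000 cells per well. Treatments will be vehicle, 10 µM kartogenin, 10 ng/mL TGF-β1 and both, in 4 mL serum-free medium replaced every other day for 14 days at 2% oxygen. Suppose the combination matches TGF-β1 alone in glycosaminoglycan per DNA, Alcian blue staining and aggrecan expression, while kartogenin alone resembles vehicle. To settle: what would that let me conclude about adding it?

You could conclude that 10 µM kartogenin gives no detectable benefit in this 14-day pellet culture, and reasonably leave it out of your medium.

The comparison that decides this is the combination against TGF-β1 alone, and it would agree across matrix per cell, staining and gene expression. Provided TGF-β1 clearly outperforms vehicle, you also know that the cells can differentiate and the assays can detect it.

Could 10 ng/mL TGF-β1 be driving the cells so hard that it hides a contribution from kartogenin? That would matter if you hoped to use less growth factor, but you are asking whether kartogenin improves the medium at this dose. It would also have done nothing on its own, where there is plenty of room for a response, so there is no sign of a useful effect being masked.

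Report the differences within each donor, with three donors as your sample size. That would not exclude a small gain, but it is enough for a practical decision to stay with TGF-β1 alone.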